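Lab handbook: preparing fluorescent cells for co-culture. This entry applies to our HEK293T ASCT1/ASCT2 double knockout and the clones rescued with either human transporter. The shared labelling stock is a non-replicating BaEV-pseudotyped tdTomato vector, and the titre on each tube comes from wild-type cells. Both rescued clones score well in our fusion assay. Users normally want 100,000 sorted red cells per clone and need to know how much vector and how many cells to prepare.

A quick estimate from the tube could overstate the ASCT1 clone's yield several hundredfold or more. Human ASCT1 fuses cells well but admits BaEV vectors poorly, and the effective titre can be a thousandfold below that with ASCT2.

1. Use VSV-G if you only need a label, because it requires neither transporter. A tracking dye may suffice for short co-cultures.
2. Otherwise, pilot several doses on your exact clone, because the size of the penalty is only roughly known and clones differ.
3. Treat wild-type and unrescued cells identically, since the former check the stock and the latter reveal background. Count about 100 positives in your clone for a reliable estimate.
4. Subtract background to obtain the positive fraction f. Calculate r = −ln(1 − f)/MOI, where MOI is nominal vector units per cell, to express efficiency relative to the stated titre.
5. Budget 100,000/(f × recovery) cells at a tested dose. At 0.25% and 50% recovery, this is 80 million.
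6. If that is impractical, sort fewer and expand them. Recheck receptor expression, because rare positives may be atypical.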